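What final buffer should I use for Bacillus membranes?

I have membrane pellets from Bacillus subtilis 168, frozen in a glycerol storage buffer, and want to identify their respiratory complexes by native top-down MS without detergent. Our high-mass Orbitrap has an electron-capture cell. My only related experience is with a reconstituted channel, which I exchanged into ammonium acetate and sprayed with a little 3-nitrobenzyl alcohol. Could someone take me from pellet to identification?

**Best answer:** Spray from 500 mM ammonium acetate containing 5% (v/v) plain glycerol, and leave out the nitrobenzyl alcohol.

Your reconstituted channel may have had up to 1,000 lipids per protein to shed, which justifies a strong supercharger. Cell membranes have nearer 30–50. Glycerol's gentle supercharging should be enough for that, and it stabilizes vesicles that otherwise tend to clump. Washing it all away gives up that protection just when you need around 2,000 microscans for each fragmentation spectrum.

First, homogenize the pellets in 500 mM ammonium acetate. Use nitrogen cavitation on ice, starting around 750 psi for 20 minutes, since a sonicator creates hot spots. Tune the pressure for a uniform 100–200 nm population by light scattering.

Next, remove the storage salts on a 100 kDa filter and bring the vesicles to about 300 μg/mL protein in the glycerol-containing spray buffer. Prepare one portion without glycerol too.

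Load an uncoated 4–5 μm emitter and apply 1.2–1.5 kV through a platinum wire. Reproduce the tip size and placement each time, because charging depends on the starting droplets, which are about 1/20 to 1/14 of the opening. Survey near −160 V desolvation and 300 °C, leaving the collision cell around 5 V.

Now run both portions without touching the settings. You want glycerol to resolve extra complexes without collision-cell activation and hold the signal through a full acquisition. Support for 5% is narrow and the lipid argument is only plausible, so let those criteria guide any adjustment.

Finally, isolate each complex and fragment it with electron capture plus collisions. In another acquisition, eject subunits, check that masses and charges add back to the precursor, and look for the expected hemes or flavins. Expect to see mostly abundant complexes with large soluble domains.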